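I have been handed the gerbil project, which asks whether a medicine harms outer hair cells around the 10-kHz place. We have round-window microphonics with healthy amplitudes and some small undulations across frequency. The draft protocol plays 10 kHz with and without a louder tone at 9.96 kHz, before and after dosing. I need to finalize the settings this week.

That pairing worries me, since it picks out currents that mostly cancel. In chinchillas at 4 kHz, I'd expect a remainder some 18 dB down, undulations notwithstanding, versus 8 dB with octave spacing.

The louder tone determines the location, so I'll hold it at 10 kHz and lower the probe to 4.8 kHz. My measure will be the complex 4.8-kHz response without the louder tone minus that with it.

I can't assume those sizes hold in gerbils. I'll record both pairings before dosing and see how far each clears the noise.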